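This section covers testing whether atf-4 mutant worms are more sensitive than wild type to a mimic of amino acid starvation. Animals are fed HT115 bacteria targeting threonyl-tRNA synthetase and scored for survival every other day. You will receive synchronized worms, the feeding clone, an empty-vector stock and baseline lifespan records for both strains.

Most people reach for 1 mM IPTG to get the fullest silencing. With an essential target, that can overwhelm protected and unprotected worms alike and erase a real difference.

1. Split an ampicillin subculture among 0.1, 0.25 and 1 mM IPTG, because each clone needs its own calibration.
2. Keep density and induction time (2–4 hours) fixed, and initially give plates the culture's IPTG concentration. All three affect the delivered dose.
3. Start with late L4 worms so that development is spared.
4. Adopt the dose that trims wild-type lifespan by a sixth to a fifth. **This choice matters most**, because the stress must be mild enough to buffer. The range is only lightly supported, so test a neighboring dose too.
5. Assay both genotypes beside equally induced vector controls. Apply a log-rank test to the treated groups, and compare 1 − (treated mean / control mean) to allow for baseline differences.
6. Confirm similar knockdown by qRT-PCR, so that both strains face the same challenge.
7. Before reporting a negative, weaken induction if both died early, or strengthen it if neither responded. Either extreme can conceal sensitivity.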